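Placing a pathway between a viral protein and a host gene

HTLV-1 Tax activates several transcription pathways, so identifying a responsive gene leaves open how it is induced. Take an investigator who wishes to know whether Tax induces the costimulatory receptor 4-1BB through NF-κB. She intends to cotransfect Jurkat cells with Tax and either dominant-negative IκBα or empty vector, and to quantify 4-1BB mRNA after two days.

This design assumes that the inhibitor leaves the inducer intact. Tax, however, is stabilized by the NF-κB activity that it provokes. In Jurkat cells, blockade hastens its decay and reduces its abundance, even when an NF-κB-independent promoter keeps its mRNA near normal. The customary confirmations, ACHP and the M22 mutant, also yield less Tax protein. All three could thus reduce induction of a gene that Tax controls by another route.

Since laboratories have obtained differing results, the first task is to measure Tax in the cells at hand. Divide each harvest between RNA extraction and immunoblotting. Keep the signal in the linear range, normalize to a loading control, and compare with the empty-vector cotransfection in three independent experiments. Confirm that NF-κB is inhibited and that the cells remain viable.

No further control is required if Tax is plainly detectable and unaltered, or if 4-1BB remains fully induced. When both decline, the blot cannot say whether one decline caused the other. The natural next step, whose success has yet to be demonstrated, is a comparison at matched Tax protein.

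Prepare uninhibited cultures with a descending series of Tax plasmid, such as twofold steps, extending below the protein level of the inhibited sample. Make up the total DNA with empty vector. Stain for Tax to confirm similar fractions of expressing cells, since a few bright cells and many dim ones can produce the same band. Plot 4-1BB induction against measured Tax, and place the inhibited sample on the graph.

The comparison is informative only if the matched amount of Tax appreciably induces the gene. An inhibited sample well below the curve then supports an additional role for NF-κB, though it does not rule out cell stress. When the sample lies on the curve, or no useful match is possible, state that the result is compatible with diminished signaling, diminished Tax or a combination.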